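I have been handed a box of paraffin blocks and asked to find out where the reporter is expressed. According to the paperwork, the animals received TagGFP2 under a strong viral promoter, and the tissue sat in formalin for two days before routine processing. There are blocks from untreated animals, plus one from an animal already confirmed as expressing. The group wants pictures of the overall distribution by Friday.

My reflex is to boil the slides and stain with an antibody, but that commits two days and could wipe out fluorescence that is already good enough. These cells should hold so much TagGFP2 that even a remnant might show.

So I'll spend an hour looking first. I'll barely melt the wax at around 60°C, clear twice in xylene, and go through 95% ethanol, 75% ethanol and water, allowing three minutes per bath. Then I'll mount in aqueous DAPI antifade and image straight away with FITC filters. The brightest cells will sit just under saturation, and untreated tissue gets the same settings. I want cell-shaped signal well above that control, and I'll distrust anything that also glows red.

I can't count on success. Other labs have mixed experiences, and histone-tagged eGFP can vanish in paraffin despite being bright in frozen sections. I'll test the confirmed block both ways on consecutive sections. Lots of extra cells with antibody would mean I'm undercounting. I'll also keep spares from every block and stain any that look dim, doubtful or empty.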